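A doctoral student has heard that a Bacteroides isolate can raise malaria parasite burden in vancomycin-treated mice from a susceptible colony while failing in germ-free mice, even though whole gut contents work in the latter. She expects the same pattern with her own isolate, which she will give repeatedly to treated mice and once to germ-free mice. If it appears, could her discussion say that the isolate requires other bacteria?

The usual reading credits partner bacteria, but it assigns the gap to just one of several differences. Each response reflects dosing, engraftment, neighboring microbes and the host. All four may differ here, so the comparison isolates none.

It follows that she must match schedules, giving isolate or saline to both recipient types, and measure fecal load by strain-specific qPCR several days afterward. Low loads only in nonresponders implicate engraftment, while similar loads with different responses implicate community or host.

She should write that partners are probably needed, name the alternatives, and keep the isolate as a hit.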